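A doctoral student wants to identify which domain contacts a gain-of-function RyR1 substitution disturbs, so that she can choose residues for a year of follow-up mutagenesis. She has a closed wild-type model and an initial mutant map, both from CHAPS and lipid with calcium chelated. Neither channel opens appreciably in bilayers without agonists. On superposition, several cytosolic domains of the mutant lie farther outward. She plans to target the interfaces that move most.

Question 1. Why might her list point to the wrong interfaces?

She is assuming that both structures are closed. CHAPS with lipid can act as an activator, opening most particles of a sensitized mutant while wild type holds shut. Her displacements could then be ordinary gating movements. Neither the resting recordings nor the closed control excludes this. The evidence rests on one mutation, and detergent is only the likely cause, so she must test her own sample.

Question 2. How can she obtain the right maps?

First, she should record both channels with 2 mM ATP at 40 nM free calcium. Much greater mutant activity warns of an open majority on the grid.

Second, she should classify pilots made with identical detergent, buffer, support and processing. States must be assigned from the inner helices and gate radius, because a partly shifted shell can accompany an open pore.

Third, she should collect N/(p × f) micrographs, where N is the particles required, p is usable particles per micrograph, and f is the fraction in the rarest state she needs. For illustration, 40,000 particles at 40 per micrograph and a fraction of 0.1 require 10,000 micrographs. She should add extra for the mutant, which may resolve less well.

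Fourth, if either protein gives only one usable state, she can try adding calcium-free calmodulin to both, keeping the support unchanged. It may populate both states, although it need not shift the two proteins in the same direction.

Question 3. Which comparisons should guide the mutagenesis?

She should compare closed with closed and open with open, and choose contacts that still differ. The minority closed class deserves particular effort because it may hold the largest changes. Finally, she should confirm that open fractions follow the same order as stimulated bilayer activity, without treating those fractions as open probabilities in muscle.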